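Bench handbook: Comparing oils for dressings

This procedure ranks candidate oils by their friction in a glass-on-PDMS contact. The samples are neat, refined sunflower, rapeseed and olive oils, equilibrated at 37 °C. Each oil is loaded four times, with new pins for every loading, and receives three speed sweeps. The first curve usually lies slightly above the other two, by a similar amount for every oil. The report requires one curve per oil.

A hasty average of everything would count pin conditioning as oil friction.

1. Check what the sample contains. Thickened emulsions change under shear, so their first sweeps must be kept and each sweep averaged separately. Neat liquid oils have no droplets or thickener network to break down.
2. Discard sweep 1 as usual, because the shared offset fits the running-in of new pins.
3. Average sweeps 2 and 3 within each loading, after confirming that they agree within replicate scatter.
4. Report the mean and standard deviation across the four loadings, since these are your replicates.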